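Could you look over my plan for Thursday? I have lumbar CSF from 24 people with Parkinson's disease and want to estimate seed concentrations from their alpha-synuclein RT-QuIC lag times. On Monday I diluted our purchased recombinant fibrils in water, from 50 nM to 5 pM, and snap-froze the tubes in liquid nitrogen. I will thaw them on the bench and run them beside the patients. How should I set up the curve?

Your standards were frozen after dilution in water. Even one cycle can markedly shorten lags, particularly at the weak end, making patients read too low. Repeated cycles shorten them further, whereas fibrils in CSF show no obvious change.

On Thursday, dilute a single-use aliquot of concentrated stock into seed-negative CSF for your curve. Since CSF speeds seeding in some laboratories and inhibits it in others, also spike one dose into several donors' negative CSF and into water. That gives you the direction and donor spread. Report the patient concentrations as approximate.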